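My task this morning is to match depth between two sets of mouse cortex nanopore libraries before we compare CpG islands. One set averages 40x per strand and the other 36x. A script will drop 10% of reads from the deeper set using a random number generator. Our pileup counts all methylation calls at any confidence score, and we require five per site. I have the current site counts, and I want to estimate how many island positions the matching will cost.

These reduced datasets come from a lottery on whole reads. Each read has a 90% chance of staying, whatever its sequence, methylation state or signal quality, and each call on a retained read reaches the pileup.

I would be wary if the discarded tenth were chosen by call confidence. Low scores cluster at certain positions, apparently unmethylated ones in particular, so islands can lose many sites while mean depth barely moves. But nothing in our workflow selects on confidence. The random number generator can't keep picking on a difficult CpG.

Ordinary thinning is therefore the right model. A site with N calls now will keep a binomial number with N trials and probability 0.9. For each island site that currently has at least five, I'll calculate the chance of ending with four or fewer, then add those probabilities to get the expected loss. Only sites already close to the minimum face a real risk, so the cost should be small at this depth. I'll record the seed and go ahead with the matching.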